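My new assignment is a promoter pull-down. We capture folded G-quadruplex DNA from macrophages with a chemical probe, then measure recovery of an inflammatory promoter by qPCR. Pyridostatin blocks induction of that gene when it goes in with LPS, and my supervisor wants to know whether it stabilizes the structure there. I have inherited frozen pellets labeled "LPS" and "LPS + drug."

These pellets can't settle the question. Either LPS or pyridostatin alone can increase G-quadruplex recovery at a promoter, while the two together can leave it at baseline. With LPS as my denominator, I might conclude that a stabilizer unfolds its target. The ligand's increase can vanish in BG4 staining too, and working without an antibody doesn't protect me.

So I'll grow fresh cultures and make drug alone versus vehicle alone the deciding test. Cells, timing and concentration will follow the expression experiment, with survival checked in the presence of LPS. For three independent preparations, I'll express recovery as a fraction of input and divide the drug value by its vehicle partner. Repeated values above one would support stabilization at this locus.

The pull-down evidence extends to just one promoter, so I'll prepare both LPS conditions alongside to see what ours does. Even with a clear increase in resting cells, I won't claim that the structure persists during co-treatment or explains the blocked induction.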